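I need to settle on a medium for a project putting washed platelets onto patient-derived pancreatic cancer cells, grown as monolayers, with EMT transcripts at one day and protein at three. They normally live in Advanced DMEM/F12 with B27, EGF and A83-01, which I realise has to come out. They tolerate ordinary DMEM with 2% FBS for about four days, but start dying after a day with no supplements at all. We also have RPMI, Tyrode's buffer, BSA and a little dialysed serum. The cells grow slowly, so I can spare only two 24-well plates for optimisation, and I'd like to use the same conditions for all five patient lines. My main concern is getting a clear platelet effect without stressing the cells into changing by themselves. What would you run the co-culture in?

I'd use DMEM with 2% FBS for all five lines. They tolerate it, and a little background TGF-β is a smaller risk than starvation over three days.

- Remove A83-01 about 48 hours beforehand in otherwise complete medium, then switch when adding platelets, keeping within your four-day window.
- DMEM's calcium may blunt induction by activating platelets prematurely. On plate one, test one line with 0, 1, 1.5, 2 and 2.5 mM EGTA, added just before buffer, platelets (about 10⁸/mL) or 5 ng/mL TGF-β1. Excess can abolish induction or loosen junctions, so keep it only if it helps without changing baseline, the TGF-β1 response or attachment.
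- On plate two, give each line those three treatments and buffer plus A83-01 in your chosen medium. That last well shows whether TGF-β signalling is shifting your baseline.
- For protein, add two volumes of fresh medium at 24 hours.
- Use one heat-inactivated serum lot, and match Tyrode's volumes at under 10%.

Check day-three survival in the spare wells, and try 0.5% FBS with 0.1% BSA there if the baseline drifts. Dialysed serum won't help, because it retains TGF-β.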